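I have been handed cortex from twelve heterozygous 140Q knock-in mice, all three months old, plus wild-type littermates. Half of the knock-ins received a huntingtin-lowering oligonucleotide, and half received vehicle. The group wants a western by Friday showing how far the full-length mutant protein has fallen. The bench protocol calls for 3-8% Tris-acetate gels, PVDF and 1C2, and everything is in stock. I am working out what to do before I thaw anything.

Bands in these lysates arise from one expanded allele that yields intact huntingtin, cleavage products and a short product of incomplete splicing. Detection gets awkward when the target is the exon 1-sized species at endogenous levels, which 1C2 can miss and PVDF can lose. For that job I would use mEM48, nitrocellulose and a repeat-matched exon 1 control, since the band can shift from about 50 kDa on Tris-glycine to about 100 kDa on Tris-acetate. Laboratories disagree somewhat, so I would also check those choices side by side.

My target, however, is the full-length protein. It stays visible on PVDF, and 1C2 detects it with a useful preference for the expanded allele. I will follow the bench protocol.

1. I will homogenize the cortex in cold RIPA with protease inhibitors and measure protein concentration.
2. I will blot a dilution series of pooled vehicle lysate to find a load within the linear range.
3. I will denature equal amounts in reducing sample buffer and run them on 3-8% Tris-acetate, placing both treatment groups, a wild type and the pooled reference on every gel.
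4. I will wet the PVDF in methanol, transfer overnight in a cold tank, and image a total protein stain to check for even transfer.
5. I will block, incubate with 1C2 at our established dilution, wash, apply anti-mouse secondary, wash again, and capture unsaturated images.
6. I will measure the intact mutant band, at roughly 350 kDa or above, after confirming that wild type has no comparable signal.
7. I will divide each value by its lane's total protein and then by the similarly normalized reference on that gel.

Percent lowering is 100 × (1 − treated mean / vehicle mean). I will report it with a confidence interval, treating each mouse as one replicate, and label it as lowering of full-length mutant huntingtin.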